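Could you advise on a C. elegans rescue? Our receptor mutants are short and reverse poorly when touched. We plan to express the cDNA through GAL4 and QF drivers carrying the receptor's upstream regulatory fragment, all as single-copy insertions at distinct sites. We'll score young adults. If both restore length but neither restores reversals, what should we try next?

People usually blame mosaic loss of arrays, but your constructs are integrated. Look rather at how little the second attempt changes. A check that inherits the first method's flaw will endorse its mistake. Feed mill invoices and farmer interviews, for instance, can give identical undercounts of medicated herds, because both omit products bought from veterinarians.

Both your drivers inherit the regulatory fragment. If it hampers reversals, you could go hunting for extra neurons that aren't needed. In Drosophila, such a fragment can disrupt behavior in otherwise normal animals and so hide behavioral rescue, even as body shape recovers. Nobody has established why, and I can only suspect it in worms.

Start by assaying reversals with each single-copy driver, minus the cDNA, in a wild-type background, alongside matched worms without it. Then replace the fragment with an unrelated gene's promoter. Confirm that this driver reaches your candidate neurons and is innocuous alone, and retry the rescue before looking at other cells.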